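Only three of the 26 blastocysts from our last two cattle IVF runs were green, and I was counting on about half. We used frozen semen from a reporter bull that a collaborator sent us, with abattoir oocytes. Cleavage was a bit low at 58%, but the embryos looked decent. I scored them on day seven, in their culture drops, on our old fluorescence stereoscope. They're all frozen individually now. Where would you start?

I'd start by genotyping the frozen embryos, because you may have missed carriers. Three of 26 is too far below half to blame on chance.

- Most likely, the signal was too weak for a stereoscope through medium and plastic, or the promoter is barely active by day seven. About 13 PCR positives would confirm this. Next time, use an inverted fluorescence microscope, phenol red free medium and wild-type controls.
- If only about three are positive, suspect a germline mosaic bull. Ask whether he's a founder, check the straw ID and measure the transgene fraction in semen by digital PCR. You'd then need more embryos or a carrier son.

Lyse each embryo in about 10 µl and include a host gene control. If they're intended for transfer, test the semen first.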